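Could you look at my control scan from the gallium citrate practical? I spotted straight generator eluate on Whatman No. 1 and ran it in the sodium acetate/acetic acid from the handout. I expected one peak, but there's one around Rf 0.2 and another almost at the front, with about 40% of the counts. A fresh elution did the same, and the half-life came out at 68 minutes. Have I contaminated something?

Contamination is very unlikely. The half-life fits gallium-68, and a fresh elution gave the same pattern. Free gallium can split like this on Whatman paper in aqueous acetate, probably because some travels as an acetate complex. Gallium citrate also runs near the front, so this system could count unreacted gallium as product and overstate your purity.

The splitting doesn't happen in every lab, so I'd check by running these side by side:

1. Repeat the control on both paper and iTLC-SG with a spot of only 1 to 2 µL, in fresh mobile phase checked against the handout's pH. Keep the origin above the liquid and follow the stated drying time, since a large, wet, acidic spot can also split. On iTLC-SG, expect one peak near the origin.
2. Mix a little eluate with about ten volumes of mobile phase, wait five minutes and spot that on paper. A larger front peak suggests an acetate complex, while a smaller one points to the acidic spot.
3. Run your gallium citrate on both materials to see where the product travels.

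If the front peak persists on paper and overlaps the citrate, ask your demonstrator about switching to iTLC-SG in the same buffer. If that also fails the control, try iTLC-SG in 9:1 methanol and acetic acid, where free gallium should stay near the origin. To check for colloid, run a second iTLC-SG strip in acid-citrate-dextrose, where only colloid stays at the origin.

Keep both original scans for your write-up, because revealing a limitation of the method is exactly what a control is for.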